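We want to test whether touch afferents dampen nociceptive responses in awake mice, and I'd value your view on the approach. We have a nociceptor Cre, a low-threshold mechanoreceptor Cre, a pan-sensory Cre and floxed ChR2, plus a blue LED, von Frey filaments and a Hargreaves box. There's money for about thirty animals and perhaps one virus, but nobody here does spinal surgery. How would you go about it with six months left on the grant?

I'd cross the mechanoreceptor Cre to floxed ChR2 and ask whether lighting the paw lengthens Hargreaves latency. That activates touch afferents independently of the noxious stimulus, with each mouse as its own control and no surgery or virus. Breed now, since testable adults are three months away.

Use about ten positives and ten Cre-negative littermates of both sexes. Start with 5 ms pulses at 10 to 20 Hz and 1 to 5 mW/mm², adjusting to just below what lifts the paw. Aim at the heated spot, set baseline latency near 10 seconds with a 20 second cutoff, and interleave five trials each with light on and off, five minutes apart. Test the genotype by light interaction, blinded. The negatives control for warming and seeing the flash. Check early that the LED doesn't trip the box's sensor.

Spend the remaining ten on nociceptor ChR2 mice, comparing light-evoked withdrawal and licking with and without an innocuous von Frey filament on the same spot. This tests natural touch, and becomes your fallback if mechanoreceptor stimulation itself keeps lifting the paw.

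Comparing nociceptor with pan-sensory ChR2 is attractive if those crosses already exist. Use a 15 second linear light ramp as well as pulses, since abrupt light fires afferents together and can make the lines look alike. Compare each mouse's median latency and variability, and score licking, as later withdrawal needn't mean less pain. Slower, more variable pan-sensory responses would fit inhibition by touch, but that explanation is unproven, and different expression levels and nociceptor coverage could mimic inhibition, so treat it as supporting evidence. Whichever you run, confirm expression in ganglia and paw skin from the first litter.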